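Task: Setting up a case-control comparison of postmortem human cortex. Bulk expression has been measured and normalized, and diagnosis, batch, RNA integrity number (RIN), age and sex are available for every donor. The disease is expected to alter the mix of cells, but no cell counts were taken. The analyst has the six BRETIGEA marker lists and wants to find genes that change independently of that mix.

One of those six lists is for oligodendrocyte progenitor cells (OPCs), whose markers hardly vary together in bulk cortex. Expect correlations around 0.1, where other types reach about 0.4–0.8. An OPC score is still produced, but it changes with the genes selected. Adjust for the other five types by default, and verify that choice as follows.

1. Measure coherence. Using each type's top 100 markers, a convenient number, correlate every pair across samples and take the median Pearson coefficient. As informal guides, 0.1 favors exclusion and 0.4 or above is usable.

2. Measure stability. Estimate composition from a random 50 of each type's top 500 markers, or 25 of the top 250 for OPCs. Repeat 100 times and correlate estimates between repeats. Avoid nested lists, which flatter stability, and score-to-marker correlations, which are circular.

3. Remove types that do badly on both measures.

4. Estimate the remainder with BRETIGEA's SVD scores, or with the digital sorting algorithm using medians of linear-scale marker expression.

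5. Fit data not previously corrected for covariates with `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Omit a reference type if estimates sum to one.

6. Inspect plausibility. In Alzheimer's disease, expect neuronal estimates to fall by a tenth to a fifth and microglial estimates to rise modestly. These shifts are relative and do not measure absolute cell loss.

7. Compare against an unadjusted fit, which tends to inflate neuronal decreases and glial increases while masking the reverse.

Assigning a change to one cell type requires further modeling, such as diagnosis-by-abundance interactions on the linear scale, followed by replication.

Support for this default is limited to aged temporal and prefrontal cortex, and the instability evidence rests on digital sorting with smaller OPC sets. Let steps 1 and 2 decide for other regions, ages or panels. The harm from an OPC covariate is unquantified, so fit both ways to gauge it.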